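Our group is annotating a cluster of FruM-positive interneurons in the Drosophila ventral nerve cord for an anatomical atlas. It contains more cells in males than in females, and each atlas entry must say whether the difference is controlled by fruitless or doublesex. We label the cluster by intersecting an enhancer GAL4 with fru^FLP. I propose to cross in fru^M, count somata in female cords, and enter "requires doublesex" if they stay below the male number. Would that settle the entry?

It would not, because a low count could come from the pair of fru alleles. Your females would be fru^M/fru^FLP, and fru^FLP is a hypomorph, equivalent to neither wild type nor a null. The second allele can matter even when the number of FruM-producing copies is unchanged. In the brain, one fru^M copy gives females all the male Tk-GAL4 neurons over the fru^4-40 deficiency, but an incomplete set over wild type. The mechanism is unknown and the evidence comes from one cell class, so check your cluster directly.

First, move the labeling off the locus. Use the GAL4 alone or with a recombinase inserted elsewhere that is active in the cord. Otd-nls:FLPo is restricted to the brain and will not serve here. Confirm the cluster by its projections and, where FruM is expressed, by antibody staining.

Second, establish fru^4-40 in the labeling stock, making recombinants if your transgenes share the third chromosome.

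Third, generate fru^M/fru^4-40 females as the deciding group, with fru^M/+ females scored separately and females lacking fru^M as the baseline. Use +/+, +/fru^4-40 and fru^M/fru^4-40 males to expose allele effects, and fru^F/fru^4-40 males to see whether the extra cells require FruM.

Fourth, count somata on each side, noting dim cells so that reduced labeling is not scored as cell loss. Compare complete genotypes by ANOVA with Tukey's test. Trace the neurons, register them to a standard nerve cord and compare their main projection volumes.

Finally, write the entry from the deficiency females. If they match males, record FruM as sufficient for the anatomy, even if the heterozygotes fall short. If they remain below males, record a possible doublesex contribution and test it by manipulating dsx. Some populations, including P1, do depend on that gene. List the full genotypes in the atlas, and make no inference about behavior from the counts.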